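Why do things that are switched off keep turning up in the signal? I've been reading about bacterial T7 promoters, whose output levels off above background however much repressor is supplied. Stronger promoters leak more, possibly because polymerase gets a brief opening whenever the DNA is copied.

Then there are plant cells carrying a light-producing reporter for the hormone cytokinin. They express it even when untreated, and by the next morning the stockpile probably drowns out the real response. In both, strong drive or enough time makes a remainder substantial.

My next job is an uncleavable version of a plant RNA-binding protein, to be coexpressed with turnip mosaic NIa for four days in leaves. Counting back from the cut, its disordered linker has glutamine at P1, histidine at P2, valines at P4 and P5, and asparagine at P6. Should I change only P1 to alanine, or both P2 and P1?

The smaller edit is attractive, but I'd be equating a hindered reaction with an absent one, just where leftovers get amplified. Plentiful protease is my polymerase, and four days is my overnight rest. I could end up attributing the effects of fragments to intact protein.

Harvesting earlier, as with the reporter, wouldn't fix the substrate. A lone P1 alanine can leave NIa cleavage going, probably because it helps form an overlapping site. When I move the cut one residue upstream, I still have valine at P4, and now have a favoured alanine directly after the bond.

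So I'll change both P2 and P1, and repeat the scan two residues each way. The evidence is limited to one protein, so I'll tag both ends and compare wild type and both mutants with active and inactive protease. I'll require missing fragments, since a strong full-length band can survive partial cleavage.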